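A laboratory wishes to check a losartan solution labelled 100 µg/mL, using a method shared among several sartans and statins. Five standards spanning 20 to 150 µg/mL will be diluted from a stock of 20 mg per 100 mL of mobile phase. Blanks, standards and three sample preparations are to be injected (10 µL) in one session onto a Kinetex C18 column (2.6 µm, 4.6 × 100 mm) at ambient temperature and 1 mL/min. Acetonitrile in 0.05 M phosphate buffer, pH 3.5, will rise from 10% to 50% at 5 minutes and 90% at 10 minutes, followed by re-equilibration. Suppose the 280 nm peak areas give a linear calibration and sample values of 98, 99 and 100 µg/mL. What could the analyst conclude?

Let's start with where the numbers sit. The stock is 200 µg/mL, so we can make every standard by dilution, and our samples fall well inside the calibration. They average 99 µg/mL, with a relative standard deviation of about 1%.

Could drift have moved that answer? Small changes in temperature or solvent composition mostly shift retention, with little effect on the area of a resolved peak. Area does vary inversely with flow, but we would need a 5% flow difference between standards and samples to create a 5% error. A working pump typically holds well within 1% over a session, and any steady offset cancels through the calibration. Our linear standards and closely agreeing samples give no hint of anything larger.

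We might also pause at 90% acetonitrile, where phosphate from a 0.05 M buffer can precipitate. That is worth watching for the sake of the pump and column. However, losartan should elute before the top of the gradient, and precipitation severe enough to spoil the assay would normally show as rising pressure, shifting retention or scattered areas. It is unlikely to produce these orderly results.

So we can conclude that the solution contains about 99 µg/mL, or 99% of the labelled concentration, expressed in the same form as the reference standard. The 1% difference is comparable to the measurement scatter, and the result supports the label.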